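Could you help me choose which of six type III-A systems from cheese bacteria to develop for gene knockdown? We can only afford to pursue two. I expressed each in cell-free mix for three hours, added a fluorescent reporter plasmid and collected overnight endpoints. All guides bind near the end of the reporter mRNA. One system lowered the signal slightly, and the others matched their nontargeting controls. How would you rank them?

Hold off on ranking, because your setup can hide good candidates. Expressing the effector first helps Cascade but can abolish Csm repression, and active complexes may fail at late targets. Rerun all six with every plasmid, including the reporter, present from the start, using several guides early in the mRNA. Calculate (targeting − blank)/(nontargeting − blank) against a mix-only blank, and shortlist the systems with consistently low values across three independent experiments. Leave negatives classed as unresolved. Support for this schedule is narrow, so check it by running your best guide both ways.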